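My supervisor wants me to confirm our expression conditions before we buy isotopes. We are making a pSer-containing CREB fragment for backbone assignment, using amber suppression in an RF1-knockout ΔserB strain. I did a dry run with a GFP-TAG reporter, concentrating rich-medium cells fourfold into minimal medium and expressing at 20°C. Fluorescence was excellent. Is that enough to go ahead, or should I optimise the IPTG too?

**Accepted answer:** Brightness cannot tell you which residue went in. Without RF1, ordinary tRNAs misread TAG, and the resulting GFP glows too. Under your conditions the great majority of the product, as much as 90%, could be unphosphorylated.

The biggest improvement will come from dropping the concentration and transfer step and raising the temperature. Redo the dry run with CREB itself:

1. Put a 1% inoculum of non-inducing starter into unlabelled Celtone complete at 37°C.
2. When OD600 reaches 0.6–0.8, induce with 1 mM IPTG.
3. Express at 25, 30 and 37°C, taking samples several hours later and the next morning.
4. Compare purified samples with unphosphorylated CREB by Phos-tag, scoring shifted intensity over shifted plus unshifted intensity.

Favour the best score over the biggest yield. Warm, dilute cultures can reach around 80–90% at 37°C, although this is not established across many sites. Then buy the labelled version of that medium for the full culture volume, and verify the final protein by both Phos-tag and mass spectrometry.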